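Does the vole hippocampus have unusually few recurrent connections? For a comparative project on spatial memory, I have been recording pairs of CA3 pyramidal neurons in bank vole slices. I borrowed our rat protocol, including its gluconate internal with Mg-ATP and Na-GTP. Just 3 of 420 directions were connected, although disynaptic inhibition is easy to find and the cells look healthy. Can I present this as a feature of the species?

You cannot yet, because patching itself can mask these synapses, possibly through ATP and GTP escaping as pipettes approach. In rat CA3, the shortfall can be severalfold even with healthy inhibition.

Run matched vole slices alternately with and without both nucleotides, aiming for 500 directions per solution and monitoring rundown. Calculate each connected fraction and their ratio, with intervals that account for animals. A higher nucleotide-free rate implicates your solution. The effect may not carry across species, so do not borrow a correction factor. Meanwhile, report a detection rate and name your internal.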